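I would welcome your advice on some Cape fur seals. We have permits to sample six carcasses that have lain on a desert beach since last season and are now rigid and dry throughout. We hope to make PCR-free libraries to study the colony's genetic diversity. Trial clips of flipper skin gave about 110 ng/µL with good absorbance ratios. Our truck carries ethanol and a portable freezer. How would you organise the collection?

Cut deep back muscle from every seal and freeze it, bagged and without ethanol, at −20 °C. In mummified dolphins, muscle stored this way can keep longer DNA than skin, probably because the body surface takes the sun and weather. Your flipper readings show that DNA is abundant and clean, but short fragments would give those readings too.

Take enough muscle to extract several times, since yields can be tiny and differ between neighbouring pieces. Processing extra should make up the shortfall, though that is unproven. Also put some skin from each seal in 96% ethanol.

Findings vary among labs even for dolphins, and applying them to seals is an extrapolation. Begin by extracting both tissues from a few animals and comparing their DNA integrity numbers. Check integrity, amount, and purity separately against your provider's specifications. Below about 20 ng/µL, absorbance ratios are unreliable, so do not discard dilute muscle extracts on that basis. Finally, sequence shallowly to confirm that the DNA is mostly seal, because long fragments can come from microbes.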